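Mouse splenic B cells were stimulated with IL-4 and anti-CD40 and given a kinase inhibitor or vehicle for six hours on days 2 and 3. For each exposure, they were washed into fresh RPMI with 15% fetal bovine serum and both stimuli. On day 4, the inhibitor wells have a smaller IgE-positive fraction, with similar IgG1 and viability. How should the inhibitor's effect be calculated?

IgE switching in such cultures depends partly on glucocorticoids supplied by serum. Write the vehicle result as V = B × g, where B is switching in uninterrupted serum and g is the fraction retained after any steroid withdrawal. Serum-free exposures make g less than one, which calls for about 100 ng/mL corticosterone during them.

Here, every exposure contained 15% serum, so g = 1 and nothing needs replacing. The treated result is T = B × d, where d is the fraction remaining under inhibitor. Therefore d = T/V. Calculate this usual ratio for each mouse.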